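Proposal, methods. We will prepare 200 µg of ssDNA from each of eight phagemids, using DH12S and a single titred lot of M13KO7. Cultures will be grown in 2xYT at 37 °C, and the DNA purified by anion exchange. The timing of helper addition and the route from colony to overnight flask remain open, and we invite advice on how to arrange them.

Review. The open step decides whether your cells are switched into production directly or merely descend from cells that were. Those populations can look alike and perform very differently, perhaps because output declines as cells divide. Adding helper to young cultures would be convenient with eight constructs, but could leave all eight short of target.

In this host and helper pair, yield can follow the number of cells that first meet the phage. Infection near OD600 0.6 can give several times the ssDNA obtained at 0.05–0.1, and extra helper won't close the gap. Specify one 200 mL culture per construct in a 2 L baffled flask, infected at 0.6 with MOI 3–5. Rule out subsequent dilution, which can eliminate the product. As reports from other labs are mixed, include a pilot gel comparing early with late infection at fixed MOI, and diluted with undiluted cultures.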